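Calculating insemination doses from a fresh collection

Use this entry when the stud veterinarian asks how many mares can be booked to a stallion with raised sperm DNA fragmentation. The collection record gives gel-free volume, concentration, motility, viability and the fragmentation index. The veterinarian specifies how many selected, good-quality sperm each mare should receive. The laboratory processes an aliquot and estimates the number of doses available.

High fragmentation makes the counted fraction decisive. Damaged sperm also float on 40% iodixanol, so counting a simple 20%/40% band overstates usable doses.

1. Mix extended semen equally with 60% iodixanol, because 30% (1.163 g/ml) divides intact from damaged sperm.
2. Sandwich this between a 40% cushion and 20%, so the populations move apart.
3. Spin at 1,000 × g for 20 minutes.
4. Harvest only the 20%/30% interface, where intact sperm gather.
5. Calculate doses as band volume times concentration, divided by sperm per dose. Expect to keep roughly a fifth. Whole-ejaculate processing and pregnancy rates remain untested.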